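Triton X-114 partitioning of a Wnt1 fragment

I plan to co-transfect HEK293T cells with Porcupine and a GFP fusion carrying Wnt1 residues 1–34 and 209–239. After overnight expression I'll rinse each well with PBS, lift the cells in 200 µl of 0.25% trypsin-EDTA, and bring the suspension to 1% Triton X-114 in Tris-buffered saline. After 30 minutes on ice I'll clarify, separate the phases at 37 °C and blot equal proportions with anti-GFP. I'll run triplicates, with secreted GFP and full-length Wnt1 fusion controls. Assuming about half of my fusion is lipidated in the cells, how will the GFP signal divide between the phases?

Let's follow what ends up in the tube. PBS removes the serum, including its protease inhibitors. We then add trypsin at 2.5 mg/ml, roughly 100 µM, and never remove or quench it. EDTA does not inhibit this serine protease, Tris-buffered saline supplies a favourable pH, and Triton opens the membranes that were protecting our fusion.

Could enough be cut to matter? We have a large excess of enzyme, thirty minutes on ice, which only slows it, and then a step at 37 °C. Folded GFP is quite resistant to trypsin, but the exposed Wnt peptide has lysine and arginine residues flanking the acylated serine, 224. One cut between GFP and that serine separates our label from the lipid, so we should expect extensive loss. The blot could still show a strong band, just slightly smaller.

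We should therefore see nearly all the GFP in the aqueous phase, instead of an even split, even if half was lipidated. Secreted GFP will look normal, while the full-length fusion will probably lose its detergent signal too. We should harvest by pipetting or scraping in cold PBS, lyse with protease inhibitors, and check band size against cells lysed directly in hot SDS buffer. Then up to roughly half could enter the detergent phase.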